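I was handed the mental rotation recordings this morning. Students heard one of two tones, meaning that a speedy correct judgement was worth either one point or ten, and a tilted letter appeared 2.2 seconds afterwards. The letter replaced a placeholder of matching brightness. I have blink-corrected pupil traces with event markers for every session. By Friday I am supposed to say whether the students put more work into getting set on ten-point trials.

The pupil lags behind effort, and effort seems to come only just before it is needed. Mean size relative to a pre-tone baseline could therefore look alike for both stakes even if preparation differs. I need the speed of dilation. I'll fit a least-squares line to each student's average trace per stake, from 700 ms before the letter to 300 ms after, and test whether ten-point slopes are steeper. That span is only a starting point, so I'll nudge its edges and see whether the direction survives. Size goes in as a secondary measure.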